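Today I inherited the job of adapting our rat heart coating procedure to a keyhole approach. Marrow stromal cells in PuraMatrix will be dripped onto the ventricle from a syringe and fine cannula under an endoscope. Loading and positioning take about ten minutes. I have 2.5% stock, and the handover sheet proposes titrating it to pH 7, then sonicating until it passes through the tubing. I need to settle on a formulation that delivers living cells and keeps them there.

Easy flow through the cannula could fool me. Titration would aggregate the peptide and cost me cells. Sonication would fix the survival problem while leaving a material that the heart sheds within an hour, however well it grips a slide. Changing the applicator alters none of that, so I am dropping the titration.

Is ten minutes in an acidic syringe acceptable? It should be, because these cells cope with the mixture's pH of 4–5 for an hour, and it stays pipettable for at least twenty minutes.

I want 0.8–1.0% peptide, as less holds poorly and 1.2% is harmful. Allowing for dead space, 150 µL at 0.8% needs 150 × 0.8 ÷ 2.5 = 48 µL of stock, sonicated only to thin it. I will add 27 µL of 28% sucrose, then mix in 75 µL of cells in Hanks' balanced salt solution just before loading.

The cannula is untested, so I will stain extruded cells against saline controls at 10 and 60 minutes and check labeled-cell retention an hour after closure.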